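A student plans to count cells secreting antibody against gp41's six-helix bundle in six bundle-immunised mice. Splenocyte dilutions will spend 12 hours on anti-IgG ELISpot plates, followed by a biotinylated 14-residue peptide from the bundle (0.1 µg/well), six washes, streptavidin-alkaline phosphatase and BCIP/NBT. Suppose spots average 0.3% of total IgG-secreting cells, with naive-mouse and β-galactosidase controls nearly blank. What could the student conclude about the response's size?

The obvious reading is that about 0.3% of splenic IgG-secreting cells recognise the bundle, suggesting a modest response. The nearly blank controls support the spots being specific and induced by immunisation.

However, the plate captures IgG of every specificity, and a spot appears only if that antibody then holds the biotinylated probe. The six-helix bundle is a folded assembly of three inner and three outer helices, and many antibodies against it recognise surfaces formed by neighbouring helices. An isolated 14-residue peptide will be largely unfolded and cannot reproduce those surfaces. It also omits linear epitopes elsewhere in the sequence. Cells making any of these antibodies will go uncounted, and they could easily be the majority. Neither negative control can reveal that loss.

The student can therefore conclude only that about 0.3% of IgG-secreting cells make antibody that detectably binds this peptide. That is a lower bound on the response to the immunogen, which could be much larger. Measuring its size requires repeating the assay with biotinylated, properly folded bundle.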